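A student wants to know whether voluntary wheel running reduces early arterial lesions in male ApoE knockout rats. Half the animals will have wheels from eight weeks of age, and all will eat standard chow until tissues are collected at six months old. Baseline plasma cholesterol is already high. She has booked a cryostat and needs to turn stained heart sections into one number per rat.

Without ApoE, lipoproteins clear slowly, so dietary lipid accumulates. A Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid), which wild-type rats tolerate for months, can therefore kill every knockout within two weeks, apparently through lung edema. Laboratories differ, so pilot even milder diets for survival.

These rats eat chow, so proceed as planned. Their mild lesions form at the aortic root and vary with depth, so take ten sections about 180 µm apart. Roots differ in size, so calculate 100 × stained plaque area / root area, then average within each rat.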